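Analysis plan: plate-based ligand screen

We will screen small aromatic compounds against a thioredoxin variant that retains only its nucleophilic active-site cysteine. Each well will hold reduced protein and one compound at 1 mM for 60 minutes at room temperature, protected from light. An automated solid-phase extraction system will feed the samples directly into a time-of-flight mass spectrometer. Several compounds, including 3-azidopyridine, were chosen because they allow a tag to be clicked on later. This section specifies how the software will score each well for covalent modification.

Wells containing aryl or heteroaryl azides will be treated as potentially reactive, because millimolar azide can modify a reactive thiol within an hour without copper or alkyne. Searching only for addition of the whole compound would miss the products. We will search for the sulfenamide at the compound's average mass minus 28.01 Da, which is +92.10 Da for 3-azidopyridine, and for sulfur loss at −32.06 Da. Deconvolution will extend below the parent to capture the latter. Since precedent is limited to one protein and one azide, hits must be absent from vehicle-only and thiol-blocked wells.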